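Silicone sheets are placed in tissue to measure its pollutants. They also absorb fat, whose own pollutant load is then credited to the silicone. Uptake differs among organs, possibly with the type of fat, so each sheet needs its own correction. Any bulk reading can carry such a passenger.

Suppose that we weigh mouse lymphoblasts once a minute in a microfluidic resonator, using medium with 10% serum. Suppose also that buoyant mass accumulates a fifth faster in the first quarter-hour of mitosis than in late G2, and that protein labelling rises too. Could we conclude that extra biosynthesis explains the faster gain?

Like the sheet's extract, a cell's mass pools several sources, and naming only one exaggerates it. The passenger here arrives with mitotic swelling, possibly as ions, so the biosynthetic surge could be overstated. Unlike fat on a sheet, it cannot be found by simple reweighing.

The mass increase can come from swelling even when protein synthesis rises alongside it. Repeat the measurement with vehicle and with the swelling inhibitor EIPA, starting at 10 µM, present from one to four hours before mitosis. Confirm that swelling is suppressed, G2 growth continues and protein labelling is unchanged. If the excess then vanishes, call it swelling-associated. If it survives, biosynthesis becomes more plausible. If labelling falls too, the experiment cannot separate the two.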